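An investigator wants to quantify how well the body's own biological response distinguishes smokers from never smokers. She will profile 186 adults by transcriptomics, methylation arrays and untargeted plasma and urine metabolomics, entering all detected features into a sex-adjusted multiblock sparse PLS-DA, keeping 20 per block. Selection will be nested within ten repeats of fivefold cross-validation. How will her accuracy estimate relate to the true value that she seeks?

Nested selection prevents information leakage, but it cannot determine whether a feature represents a biological response. Could the model simply detect smoke exposure? Untargeted plasma and urine profiles will include cotinine, hydroxycotinine and other smoke-derived compounds. These separate smokers from never smokers almost perfectly, so sparse selection will favour them.

She should exclude tobacco-derived compounds, their metabolites and associated ions, then repeat the nested analysis, also testing transcriptomics and methylation alone. The gap may be modest, because responses such as AHRR methylation discriminate well themselves. As planned, however, her probably near-perfect accuracy will reflect exposure detection and tend to overestimate how well the body's response distinguishes the groups.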